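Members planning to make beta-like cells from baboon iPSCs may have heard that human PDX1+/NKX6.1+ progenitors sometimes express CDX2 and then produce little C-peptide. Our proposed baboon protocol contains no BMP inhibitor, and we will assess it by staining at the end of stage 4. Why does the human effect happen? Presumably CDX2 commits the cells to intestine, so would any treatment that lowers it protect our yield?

In at least one human protocol, missing BMP inhibition contributes to CDX2 expression, and yield is poor. The intestinal program may be responsible, or the cells may need different induction cues.

1. Measure the CDX2+ fraction of PDX1+/NKX6.1+ cells, because double-positivity hides this program.
2. Induce a sister well, because no cutoff exists.
3. If co-expression is high and induction poor, try 50 ng/mL Noggin throughout stages 2–4, which improves human yield. Run the original alongside, because responses vary.
4. Since CDX2 can fall without output improving, choose by C-peptide+/NKX6.1+ yield.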